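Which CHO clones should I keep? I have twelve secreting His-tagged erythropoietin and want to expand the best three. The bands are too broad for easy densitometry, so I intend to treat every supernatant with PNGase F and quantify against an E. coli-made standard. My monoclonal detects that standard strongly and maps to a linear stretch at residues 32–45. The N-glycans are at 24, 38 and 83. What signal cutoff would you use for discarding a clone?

Don't set a cutoff yet, because even your best producer could look empty in that assay. Your epitope spans Asn38, which PNGase F turns into negatively charged aspartate as it releases the glycan. Your bacterial standard never carried a glycan and keeps its asparagine, even if you digest it. It could therefore give a beautiful calibration curve while the samples go undetected.

First split one supernatant into untreated, EndoH and PNGase F portions. Probe duplicate blots with your monoclonal and anti-His, and stain the same digests for total protein, concentrating them if necessary. Include an enzyme-only lane, since PNGase F runs near 35 kDa. EndoH preserves the asparagine, but will barely shift the mostly complex glycans from CHO cells.

If the His signal persists while the monoclonal signal fades, you have lost recognition. Rank the clones with anti-His, using a tagged standard, or use undigested samples.

Such failures are only sparsely documented, and the charge is an unproven explanation. If your pilot shows that binding is fully retained, go ahead with your original ranking plan.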